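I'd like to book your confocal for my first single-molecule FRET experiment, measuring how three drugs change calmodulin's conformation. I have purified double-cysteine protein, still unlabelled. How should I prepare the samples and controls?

Label and check the protein first, allowing about a week before your session. I'd use Cy3B and Alexa 647 maleimides, provided the booked setup has green and red lasers. Alexa 488 is a good donor for blue excitation, but picks up more drug fluorescence. Aim for sites roughly 4 to 8 nm apart.

- Reduce 50 to 100 µM protein with 5 mM DTT for 30 minutes, then desalt thoroughly into degassed HEPES at pH 7.2.
- Immediately add both dyes, premixed at about three equivalents each. Leave for two hours in the dark, quench with DTT and remove free dye by gel filtration. Check labelling by absorbance and mass spectrometry.
- Bring micromolar aliquots and dilute to 50 to 100 pM just before measuring, in 20 mM HEPES, 100 mM KCl and 0.01% Tween 20 to limit sticking.
- Compare 1 mM calcium with 1 mM EGTA, and use M13 peptide plus calcium as a positive control for compaction.
- Titrate each drug from about 0.1 to 20 times its Kd, solubility permitting, with matched DMSO below 1%.
- Include donor-only and acceptor-only protein, a DNA FRET standard and a vehicle control.

Request two days with alternating excitation, allowing 20 to 30 minutes per sample. Start by measuring each drug at its highest dose without protein, since fluorescent compounds can mimic a conformational change.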